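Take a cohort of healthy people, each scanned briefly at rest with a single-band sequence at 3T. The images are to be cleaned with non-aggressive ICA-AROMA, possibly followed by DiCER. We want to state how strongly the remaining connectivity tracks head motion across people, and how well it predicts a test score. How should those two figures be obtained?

ICA converges on different components from different random starts. Each cleaned scan therefore depends on both the data and the start, and so does any cohort outcome: Q = f(data, starts). This dependence survives pooling across participants. Motion-connectivity correlations and prediction accuracy change between reruns, and DiCER widens their spread. It follows that one run, even with a fixed seed, supplies just one draw of Q. So hold preprocessing and exclusions constant, repeat everything from ICA-AROMA onward with about ten different starts, and report each outcome's mean, (Q1 + … + Q10)/10, with its minimum and maximum.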